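The soft agar assay is supposed to show whether a genetic change lets cells grow unattached. In engineered mammary cells, however, constant growth supplements can let colonies form even with the tumour suppressor p53 intact. Its importance emerges after three days without supplements, possibly because deprivation calls it into action.

Plant pathologists face something similar with grey mould. Mutants poor at neutralising oxidants infect detached tomato leaves nearly as well as their parent, but struggle on attached leaves of other species. Tomato possibly offers a milder defence, though this is untested. In both assays, easy conditions conceal what a gene contributes.

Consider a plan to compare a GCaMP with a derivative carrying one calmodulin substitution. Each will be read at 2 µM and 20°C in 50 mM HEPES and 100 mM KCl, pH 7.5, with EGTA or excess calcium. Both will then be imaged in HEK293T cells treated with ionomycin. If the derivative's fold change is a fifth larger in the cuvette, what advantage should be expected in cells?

The cuvette corresponds to the supplemented agar and the tomato leaf, and the substitution to the gene under test. What the cuvette leaves out is the cytosol's 0.5–1 mM free magnesium. Predicting an advantage of a fifth assumes that both proteins suffer equally from it, and could badly undervalue the derivative. Unlike the examples above, though, this gap might also narrow.

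Millimolar Mg²⁺ can brighten calcium-free GCaMP severalfold and leave saturated brightness untouched, to a degree that a single substitution can transform. No useful forecast is possible until both endpoints are measured with about 1 mM free Mg²⁺, calculated allowing for EGTA. Divide saturated by calcium-free fluorescence for each protein, and measure affinity and cooperativity in that same buffer to correct for resting calcium. Use those values to predict the ratio between the two cellular responses, and keep both constructs for the imaging.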